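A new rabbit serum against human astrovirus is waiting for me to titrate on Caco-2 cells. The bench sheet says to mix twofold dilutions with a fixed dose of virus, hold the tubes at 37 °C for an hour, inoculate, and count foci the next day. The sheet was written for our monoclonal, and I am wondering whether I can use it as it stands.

Most people would keep the standard hour and get on with the dilutions. Before I do, I should think about whether switching antibodies changes what that hour means.

It would matter if I were binding virus to cold cells, warming them, and only then adding serum. In that arrangement, one human astrovirus takes about twice as long to escape a particular serum as a particular monoclonal on Caco-2 cells. An inherited warming interval could fall well short of half-escape, and I would need a fresh time course.

Here, though, serum and virus meet in a tube before any cells are involved. Every particle is free when the antibody arrives, and I am not timing entry. The hour is simply the incubation that defines our titer, so an escape curve would add nothing.

I will include virus-only, uninfected and nonimmune serum controls, and express each count as a percentage of the virus-only wells. Then I will report the reciprocal dilution that halves the foci, keeping the one-hour incubation as written.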